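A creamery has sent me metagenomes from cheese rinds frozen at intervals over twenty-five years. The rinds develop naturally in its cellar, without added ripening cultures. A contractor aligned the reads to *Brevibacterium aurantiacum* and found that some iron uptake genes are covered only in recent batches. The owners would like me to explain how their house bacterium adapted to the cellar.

I should assemble these rinds de novo and sort the genomes into species by average nucleotide identity (ANI) before explaining any adaptation. A natural rind can hold several related brevibacteria, and a single reference will collect reads from all of them. One species replacing another would then resemble a resident acquiring genes.

Dental calculus offers the warning. There, *Candidatus* Tannerella abscondita is easily read as early *T. forsythia* that had not yet obtained the virulence genes prtH and forsylisin, when it is really a separate, surviving species. I do not know whether cheese poses that problem often, but I can test this cellar.

Each batch gets its own assembly and bins. I will discard anything below 50% completeness or at 10% contamination and above, and trust most the bins reaching 90% with under 5%. Next come public *Brevibacterium* isolates and metagenomic genomes, old and new, named or otherwise. I will run dRep at 95% ANI, then see whether the clusters hold together in phylogenies from species-derived and universal marker sets. Quality scores go beside the branches so that I can spot artifacts. Weak one-member clusters are suspect, while neighbors at 93–95% without a clean split are candidates for merging.

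The main question is whether early and late genomes share a cluster. Once I know, I will map against a combined index with one genome per cluster, record batches containing several species, and call SNPs separately for each. Batches without bins get tentative assignments, and those with inflated SNP counts or matching gaps get another look.

Lastly, I will annotate everything the same way and trace the iron genes through a pangenome, one species at a time. I will check relatives from other habitats in case the story is loss, and verify absences against raw reads in case repeats defeated the assembler. If the trend survives within a species, adaptation is worth investigating. If it vanishes, I will report a change in the rind's species.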